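A detector responds to one small feature of its target, and any version that fails to present that feature goes unrecorded.

One RNA sequencing method captures only ends bearing a single phosphate. In Bacillus subtilis lacking the enzyme RNase J1, certain cuts leave ends without one, which become visible after the cell trims off two nucleotides. Both the position and the chemistry of the cut are then misread.

In mixed rat brain cultures, the stain IB4 lights up the immune cells called microglia when they are round, but can barely mark branched ones. In both cases, a clear signal from one form conceals the silence of another.

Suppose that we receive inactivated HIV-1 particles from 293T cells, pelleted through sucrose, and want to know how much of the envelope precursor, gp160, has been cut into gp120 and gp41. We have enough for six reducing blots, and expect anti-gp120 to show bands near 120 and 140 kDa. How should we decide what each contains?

Any antibody used to settle this must recognise its target in two states, free and within a precursor. Success with one is no promise about the other. The natural choice, anti-gp41, has an easy target in free gp41, as IB4 has in round cells, while gp160 may go unseen like the untrimmed RNA. Indeed, even a cocktail can miss gp160, which can run near 140 kDa. The reason is unknown and the evidence limited to one clone, but calling both bands gp120 risks overstating cleavage.

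Treat the upper band as probable precursor. Probe a parallel blot with 2F5, an antibody to gp41's membrane-proximal external region, at 2 µg/ml, after confirming that the strain carries its epitope. Include known gp160 and envelope-free particles. Even faint specific staining of the upper band alone supports precursor. Then remove the sugars completely with PNGase F and probe with anti-gp120. Variants of gp120 should converge near 60 kDa, whereas precursor should leave a second product near 90.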